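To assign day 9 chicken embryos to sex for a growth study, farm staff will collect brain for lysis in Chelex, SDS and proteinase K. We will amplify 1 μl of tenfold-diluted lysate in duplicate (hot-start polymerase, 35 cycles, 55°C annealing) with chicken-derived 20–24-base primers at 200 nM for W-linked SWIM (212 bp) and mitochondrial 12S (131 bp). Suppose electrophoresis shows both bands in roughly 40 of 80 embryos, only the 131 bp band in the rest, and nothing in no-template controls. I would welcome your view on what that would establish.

Starting at collection, I ask what else could enter the tube. Handlers have no W chromosome, so their DNA should not give the 212 bp SWIM band. Even if it amplified with the 12S primers, it would be swamped by embryo DNA. Material from hens or female embryos could supply SWIM, and no-template controls would miss that. However, traces would be heavily diluted and should tend to give faint or inconsistent bands, while widespread contamination would push the result well above half female. Cleaning tools between embryos should suffice.

Following the DNA through lysis and dilution, I wonder whether SWIM could drop out while the much more abundant mitochondrial target survives, making a female look male. That would require very little nuclear DNA or marked inhibition. Embryonic brain is rich in nuclei and lyses easily, so milligrams of tissue should leave roughly hundreds to thousands of genomes per reaction, ample for 35 cycles. Dilution also reduces the SDS, and the even split argues against appreciable dropout.

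I would therefore call the roughly 40 embryos with both bands female (ZW) and those with only the 131 bp band male (ZZ). With agreeing duplicates, those assignments are sound for your growth study.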